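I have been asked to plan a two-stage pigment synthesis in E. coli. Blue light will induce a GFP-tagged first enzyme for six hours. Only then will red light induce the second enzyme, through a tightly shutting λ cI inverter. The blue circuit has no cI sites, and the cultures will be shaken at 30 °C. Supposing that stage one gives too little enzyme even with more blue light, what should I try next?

The obvious worry is that the second enzyme takes ribosomes from the first, but it is not being made during stage one.

What is being made then? I have a switch that is held off by continuous production of a regulator. With any switch like that, the waiting period is when the cell carries the most regulator, and so when its side effects should be strongest.

My whole first stage is such a period. For six hours cI will be high, just when I need the blue circuit to perform. I could blame a weak promoter or an unstable enzyme and spend weeks rebuilding the wrong construct.

A cI inverter can reduce a neighbouring circuit's expression while its own output is off, even without a designed target there. Nobody knows the mechanism, and for my enzyme this is only a suspicion.

So I will first hold blue constant and compare background-corrected GFP per OD with and without red. Higher GFP under red, despite the extra enzyme, would point towards cI. A flat result would not clear it, since burden could cancel the gain. I will also run both conditions with the red sensor lacking its inverter, where the dependence should disappear if I am right. That control responds to light in reverse and may give about sevenfold less maximal output, so it won't match the load. If the inverter is implicated, I will move to an inverter-free red circuit and reverse the red schedule.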